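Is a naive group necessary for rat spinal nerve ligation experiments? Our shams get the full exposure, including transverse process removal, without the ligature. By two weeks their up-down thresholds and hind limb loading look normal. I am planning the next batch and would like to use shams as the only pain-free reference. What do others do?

Keep the naive group. Shams like yours can still overreact to painful forces on the operated side. Up-down testing misses this because it stays near threshold and only counts withdrawals, and even loading does not exclude it. The evidence is narrow and labs get differing results, so test it in your next batch.

Before surgery and on day 14, test both hind paws in every group with ascending filaments, about 0.008 to 100 g, five times each, at least five seconds apart. Grade reactions as 0 (none), 1 (contraction), 2 (withdrawal), 3 (moving away) or 4 (licking or biting).

Find where each paw's preoperative mean reaches 1.2. Integrate max(mean score − 1.2, 0) from that fixed force to your strongest filament, then subtract the first session's area from the second. Floor negatives at zero, but examine the signed changes as well.

Now compare shams with naives. A nonsignificant difference is insufficient: the confidence interval must exclude a meaningful excess, judged from naive retest variation. Failing that, call them surgical controls or consider a four-week endpoint.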